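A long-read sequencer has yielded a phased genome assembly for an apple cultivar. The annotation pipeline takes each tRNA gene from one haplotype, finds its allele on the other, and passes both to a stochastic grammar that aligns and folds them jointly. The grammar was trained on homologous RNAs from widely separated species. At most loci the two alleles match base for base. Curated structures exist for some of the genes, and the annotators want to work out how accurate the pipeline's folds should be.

The usual argument says that matching alleles supply no covariation, so accuracy must equal that of single-sequence folding. Its flaw is that the grammar also scores conservation.

Consider how the training data arose. When stems change more slowly than loops, the fitted emissions associate unchanged positions with pairing. Two unchanged positions then shift the odds toward a pair by roughly

R = P(base pair unchanged) / [P(first unpaired base unchanged) × P(second unpaired base unchanged)].

Compute R from your emissions. A value above one suggests that identity encourages pairing, though transitions also contribute. Matching alleles collect this bonus everywhere, loops included, while revealing nothing new about which pairs are real.

Now let C, N and T count correct, predicted and reference pairs. Sensitivity is C/T, and positive predictive value (PPV) is C/N. If N grows while C stays fixed, sensitivity holds and PPV falls. A fifth more pairs would remove a sixth of the PPV, so a loss approaching ten points is realistic. Also, sensitivity/PPV = N/T, which measures how freely pairs are called.

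The procedure follows from this.

1. Train the pairwise grammar and its single-sequence parent on the same structures.
2. Fold each curated tRNA alone, with itself, and with a diverged homolog, scoring only that tRNA.
3. Report both metrics and N/T. A higher N/T at flat sensitivity under self-comparison shows overcalling. A large sensitivity loss calls for checking the code.
4. Replace the allele with a homolog of about 55–80% identity, and bin known structures by identity to confirm that range.
5. Where only a matching allele exists, fold the gene alone and keep self-comparison as a control.

The supporting evidence is limited to one grammar's most probable parses of short RNAs, and the conservation mechanism is inferred. Nearly matching alleles plausibly suffer too, which you can check by adding them to step 2. Thermodynamic or distance-adjusted models need not behave this way.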